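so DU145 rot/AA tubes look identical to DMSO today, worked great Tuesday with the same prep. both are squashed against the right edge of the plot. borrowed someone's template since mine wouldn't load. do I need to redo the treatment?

Probably not. Both samples are off scale, most likely because the borrowed template's voltage is too high, which would hide any difference.

- Copy the voltage or gain from Tuesday's FCS file, and confirm the channel and log axis range.
- Without that file, lower the voltage until unstained cells sit near the bottom and rot/AA is fully on scale.
- Rerun every tube at that setting soon, keeping them dark meanwhile. Saturated data can't be rescued, though a cropped axis only needs rescaling.

If they're still pinned at Tuesday's settings, check the dye dilution. Redo the prep only if it was overstained, you're out of cells, or the tubes have sat much over an hour.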